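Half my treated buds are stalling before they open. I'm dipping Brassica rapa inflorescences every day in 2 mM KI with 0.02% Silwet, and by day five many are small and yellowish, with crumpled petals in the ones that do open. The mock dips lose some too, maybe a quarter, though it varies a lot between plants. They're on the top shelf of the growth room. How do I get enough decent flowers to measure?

Dip less often. Since the mocks suffer too, daily Silwet is my first suspect, with iodide toxicity adding to it and possibly heat from the top shelf.

Try 0.5 to 1 mM KI in 0.005% Silwet every other day, dipping for a few seconds and shaking off the excess. Check the temperature at bud height, and move the plants down if it exceeds about 25°C.

To separate the causes, compare undipped, mock and KI plants on both shelves for a week, tagging healthy buds of similar size. Losses without dipping point to growing conditions, while extra losses in mocks implicate the dip.

If buds still stall, pipette a few microlitres onto each instead. Confirm that the gentler treatment still lowers peroxide, and record losses, since measuring only survivors can bias your results.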